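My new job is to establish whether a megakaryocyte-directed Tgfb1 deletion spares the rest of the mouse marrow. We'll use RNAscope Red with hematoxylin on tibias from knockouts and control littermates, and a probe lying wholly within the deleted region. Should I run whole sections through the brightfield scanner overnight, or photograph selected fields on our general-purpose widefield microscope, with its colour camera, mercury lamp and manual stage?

Most people would ask whether a truncated transcript could still bind the probe, but its entire target will be gone from deleted cells.

What concerns me more is that I need to see faint signals among heavily stained objects. If the background already conceals a signal, losing that signal changes nothing in the picture.

Small marrow cells are mostly nucleus, and hematoxylin obscures their Tgfb1 dots. On the scanner, controls would show red megakaryocytes among apparently blank neighbours. Knockouts would lose the red megakaryocytes, and the neighbours would look much the same whether spared or not. I could certify a leaky deletion as specific.

I'll take the widefield, because the red precipitate is fluorescent and the lamp can excite it. Each field gets a brightfield image for cell outlines and a TRITC/Cy3 image for counting, exposed long enough to bring out weak dots. A dapB negative-probe section at the same settings will supply the threshold, and a positive probe will verify the RNA. I'll compare the small cells between genotypes in fluorescence, and enter none as "not detected" unless it falls below threshold there.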